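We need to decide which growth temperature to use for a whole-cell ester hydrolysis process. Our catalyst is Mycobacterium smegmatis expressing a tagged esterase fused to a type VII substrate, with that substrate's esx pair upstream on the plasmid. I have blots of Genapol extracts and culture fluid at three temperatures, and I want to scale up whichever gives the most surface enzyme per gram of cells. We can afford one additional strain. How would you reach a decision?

The choice depends on how much of each extract band reflects export, so spend the extra strain on a deletion of the esx pair. Mutating the secretion motif can clear the culture fluid while leaving the extract band undiminished. With that blank, you could subtract nearly all your signal and reject a good temperature.

1. Remove both esx genes from the plasmid. Retain the promoter and the fusion's ribosome-binding site, coding region, motif and tag.
2. At each temperature, blot whole cells, culture fluid, Genapol extract and extracted pellet from both strains, matching the biomass loaded.
3. Make sure the deletion strain produces enough fusion that you would have seen it in the extract. It need not accumulate extra protein, as blocked substrates often do not.
4. Probe a cytoplasmic protein to detect lysis and a native surface protein to show that extraction and general export still work.
5. Accept the blank wherever the fusion is present in cells but missing from both extract and fluid. A lingering extract band could reflect chromosomal esx copies standing in, export that does not need the pair, or nonspecific extraction. You would then need a mutant of the responsible secretion system before deciding.
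6. With a valid blank, subtract its extract signal from that of the production strain, divide by biomass and rank the temperatures. Keep all bands within the linear range.
7. Immunostain intact cells at the leading temperature, because extractable protein may not be exposed, and confirm their esterase activity before scaling up.

Splitting lysates into soluble and insoluble material cannot replace these steps, since that distribution may stay the same when export fails.

Support for the deletion is slim and qualitative, which makes step 5 essential. Changing both conserved motif residues is an unproven alternative, though a motif mutant already validated by Genapol extraction of your fusion would be acceptable.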